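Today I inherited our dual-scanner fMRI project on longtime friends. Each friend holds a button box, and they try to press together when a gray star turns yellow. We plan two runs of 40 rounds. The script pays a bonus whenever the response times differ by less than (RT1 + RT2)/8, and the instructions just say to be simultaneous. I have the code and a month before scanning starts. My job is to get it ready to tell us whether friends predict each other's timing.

First I must narrow the winning margin for fast presses. I will time each RT in seconds from the color change, set A = (exp(RT) − 1)/2.5 when RT is under 1.6 s, and leave A = RT otherwise. The bonus will require |RT1 − RT2| < (A1 + A2)/8. I must leave the left side in raw time, or I will undo the penalty. The two pieces almost join, so nobody should feel a jump.

My worry is that quick reactions resemble each other anyway. With the inherited script, friends could ignore each other, jump at the star and collect most of the bonuses. Saying nothing about speed does not prevent that. The change roughly halves the allowance at 0.3 s and cuts it from 250 to 172 ms at 1 s.

The friends also need a reason and time to plan. I will ask them to press together and think about their pace before each round, and explain that responding fast makes the task harder. The equation and the 1.6 s boundary stay with me. I will allow 5 s for planning, time out at 6 s, and penalize early or absent presses.

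Will that be enough? The evidence is thin and other labs report mixed results, so it may not work here. Racing will still win sometimes. I will have some practice pairs go flat out and others coordinate, and if the racers do equally well, I will tighten the fast end without introducing a noticeable step.

Long waits also buy wide margins, so I will plot RTs and raw gaps beside wins, separating the runs because performance may drift. I will rescore people with partners they never had, whom real friends ought to beat.

For imaging, I will subtract those artificial pairs' coherence to reduce common task effects. Slower rounds move the task frequency, so my band will come from the spectrum averaged over every condition. I cannot promise that any of this raises coherence.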